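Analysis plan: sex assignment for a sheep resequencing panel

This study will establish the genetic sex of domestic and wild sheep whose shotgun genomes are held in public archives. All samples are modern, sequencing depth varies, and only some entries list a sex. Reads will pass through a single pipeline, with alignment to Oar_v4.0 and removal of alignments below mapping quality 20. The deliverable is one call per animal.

**Statistic.** Mapped reads will be divided by chromosome length. Each animal's Rx will be the mean of its 26 X-to-autosome ratios, with an interval of Rx ± 1.96 × SD/√26.

**Calibration.** Thresholds will be fixed only after the distribution has been inspected. Oar_v4.0 depresses Rx in both sexes regardless of depth, to about three quarters in females and just over 0.4 in males. The human criteria (above 0.80, below 0.60) would therefore leave ordinary ewes without a call.

We will verify that the histogram is bimodal, fit two clusters by k-means and treat the higher as XX. Two thresholds will be placed between the clusters. By default, a lower bound above 0.65 will mean XX, an upper bound below 0.50 will mean XY, and anything else will be undetermined.

**Quality control.** Because the defaults have not been independently validated, calls will be checked against listed sexes. Cluster means should differ about twofold. Animals outside both clusters will be examined for mixture or chromosomal abnormality.

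**Contingencies.** A single mode will require known-sex controls, as k-means also splits single-sex samples. Changing the assembly or filter will trigger recalibration.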